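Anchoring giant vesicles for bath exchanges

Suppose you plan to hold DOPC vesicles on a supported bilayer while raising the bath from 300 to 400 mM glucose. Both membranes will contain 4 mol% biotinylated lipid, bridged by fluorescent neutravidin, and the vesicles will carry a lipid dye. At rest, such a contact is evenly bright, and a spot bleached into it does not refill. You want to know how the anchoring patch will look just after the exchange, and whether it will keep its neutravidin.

Expect dark holes in the patch. The shock opens water blisters between the membranes, and neutravidin moves sideways into the contact that remains. The persistent bleached spot suggests that bonds would break where they stand and leave an even glow, but linkers that look fixed at rest still give way to a blister.

1. Prepare two matching chambers, each with 400 μl of 300 mM glucose. One will stay unshocked, so that you can measure the fading caused by imaging.

2. Begin recording lipid and neutravidin before the exchange, with the same settings in both chambers. The lipid channel locates the blisters, and the first frames give your starting linker total.

3. Replace 200 μl of the test bath with 500 mM glucose and keep filming. This gives the 100 mM jump.

4. Look closely near the rim. At this biotin content, blisters are smaller, closer together and more peripheral than in sparse contacts.

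5. In every frame, subtract background and sum the neutravidin intensity over the adhered area. This step matters most, since a dark hole could mean either that linkers moved or that they were lost. Use the sum, because the mean changes when the same linkers occupy less area.

6. Divide each sum by the fraction of signal left in the unshocked chamber at that frame. Otherwise bleaching will pass for loss.

7. If no blisters open, try a 150 mM shock or less biotinylated lipid. Stronger shocks fracture more area, and sparser contacts give larger blisters.

8. Assess early frames separately. Later on, these patches lose adhesion and linker signal around blisters and at the rim.

9. Compare the corrected total with its starting value. If it falls, or blisters keep their neutravidin signal, investigate bond breakage or anchor pull-out. If the blisters are dark and the total is steady, record that the patch has kept its neutravidin and moved it aside.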